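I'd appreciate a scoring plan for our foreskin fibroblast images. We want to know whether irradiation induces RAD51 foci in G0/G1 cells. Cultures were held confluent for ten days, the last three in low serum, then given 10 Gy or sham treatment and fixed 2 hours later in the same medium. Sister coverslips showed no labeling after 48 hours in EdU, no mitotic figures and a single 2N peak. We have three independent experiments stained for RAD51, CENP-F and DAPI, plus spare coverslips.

You can compare irradiated with sham directly. Assigning foci to a phase becomes difficult in growing cultures, where cells hit in G2 or mitosis may divide before fixation and be counted as G1. That situation calls for a parallel culture with mitosis blocked. Your sister coverslips show no replication over two days, no mitoses and no G2 population, and you did not restimulate the cells. There is no source of newly divided daughters, so a block is unnecessary.

1. Code the images so that the scorer does not know the treatment, and confirm that acquisition settings match within each experiment.
2. Outline nuclei using DAPI. Keep intact, 2N, CENP-F-negative nuclei and discard overlapping ones, which are common in dense monolayers.
3. Fix the size and intensity thresholds for a focus, and the number of foci that makes a nucleus positive, before decoding anything.
4. Score about 200 nuclei per condition in each experiment. Record the positive fraction. Wherever foci merge, also multiply total focus area by mean focus intensity for each nucleus.
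5. Subtract the sham value from the irradiated value within each experiment. Report all three differences with their mean and confidence interval, treating the experiment as the replicate.
6. Stain spare coverslips for gamma-H2AX to confirm damage, and for RPA to look for the resected DNA that RAD51 requires.
7. Test the same RAD51 staining on an irradiated growing culture, whose S/G2 cells should show foci. Resting cells make little RAD51, so you need to distinguish a true negative from failed staining.

An increase over sham can be attributed to cells that were in G0/G1 when irradiated, although it would not prove that recombination was completed. If there is none and the controls work, report no detectable recruitment at this dose and time. Either way, describe the cells as quiescent, since cycling G1 cells may behave differently.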